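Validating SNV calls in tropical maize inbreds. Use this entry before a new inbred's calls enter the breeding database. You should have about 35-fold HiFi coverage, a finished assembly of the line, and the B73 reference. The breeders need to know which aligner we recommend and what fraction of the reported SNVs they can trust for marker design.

1. Align the assembly to B73 with minimap2's asm5 preset and take truth variants from one-to-one regions, where correspondence is unambiguous.
2. Map reads with minimap2 first. Repeat-aware Winnowmap2 equals it in humans, but expect lower F1 in divergent plants. Run both, since the evidence is slim and this truth set may favor minimap2.
3. Run HaplotypeCaller as diploid. Drop weak calls with quality by depth below 2, or below 5 for single-base indels.
4. Report precision and recall beside F1, because high recall can coexist with half the SNVs being false. Reads from sequence B73 lacks pile onto similar repeats, even at mapping quality 60 inside confident regions. This can hurt an inbred more than polyploidy hurts other crops.
5. Test that explanation by simulating 10-fold and 30-fold reads from the assembly. Rerun with only reads having over half their bases from one-to-one regions, and compare with the full set. Recovered precision that no longer falls with depth confirms mismapping, though recall may slip.
6. If it is confirmed, try a tropical reference and benchmark again, since that remedy is unproven.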